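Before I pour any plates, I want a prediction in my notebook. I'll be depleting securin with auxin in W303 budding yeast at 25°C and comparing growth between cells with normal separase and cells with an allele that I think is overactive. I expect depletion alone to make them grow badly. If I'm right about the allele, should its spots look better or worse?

Most people would first predict rescue, reasoning that cells without securin cannot get enough separase into the nucleus. But these depleted cells are sick from too much separase activity, so I should expect an overactive allele to grow worse. I'll establish the direction in my own strain by spotting centromeric wild-type ESP1 beside empty vector, with and without auxin. If the extra copy hurts only on auxin, I'll take growth below the wild-type control as probably more activity, and growth above it as probably less.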